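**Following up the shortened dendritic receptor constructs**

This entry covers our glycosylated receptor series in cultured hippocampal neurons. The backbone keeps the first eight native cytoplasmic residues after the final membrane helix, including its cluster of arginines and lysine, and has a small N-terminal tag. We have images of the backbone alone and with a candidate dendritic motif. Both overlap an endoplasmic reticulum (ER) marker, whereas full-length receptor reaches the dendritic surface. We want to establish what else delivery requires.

1. Confirm the plasmid against its map. Cutting flush with a helix can remove its anchoring basic residues and make a good motif appear inactive. This backbone includes the native cluster, so that explanation does not apply. Proceed with ordinary domain mapping.

2. Verify retention biochemically. Split each lysate into untreated, endoglycosidase H and PNGase F samples. Resistance to endoglycosidase H indicates Golgi processing, while PNGase F shows where fully deglycosylated protein runs. Images alone cannot reliably separate ER from adjacent plasma membrane in thin dendrites.

3. Record the negative result. If both short proteins remain sensitive while full-length receptor acquires resistance, state that the motif is insufficient for export in this backbone. It may still have a role in the intact receptor.

4. Add back larger tail elements individually. Start with predicted amphipathic helices, lipid attachment sites and other export signals, each with and without the motif. Returning the whole tail at once would not identify the useful part.

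5. Leave the tag at the N-terminus. A fluorescent protein at the cut could stabilize a defective construct and obscure the requirement being mapped.

6. Measure delivery against references. Divide background-subtracted dendritic signal by whole-cell signal, average within each independent culture, and confirm with surface staining. Include full-length, untargeted and ER-resident proteins, because presence in dendrites does not by itself establish sorting.

7. Check folding in constructs that remain trapped. Use ligand binding or a conformation-sensitive antibody where available, since misfolding and a missing export signal can produce similar pictures.

8. Retest rescued constructs in neurons lacking the endogenous receptor, and measure the references again. Native receptor may help a shortened partner travel, making the restored segment seem more capable than it is.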